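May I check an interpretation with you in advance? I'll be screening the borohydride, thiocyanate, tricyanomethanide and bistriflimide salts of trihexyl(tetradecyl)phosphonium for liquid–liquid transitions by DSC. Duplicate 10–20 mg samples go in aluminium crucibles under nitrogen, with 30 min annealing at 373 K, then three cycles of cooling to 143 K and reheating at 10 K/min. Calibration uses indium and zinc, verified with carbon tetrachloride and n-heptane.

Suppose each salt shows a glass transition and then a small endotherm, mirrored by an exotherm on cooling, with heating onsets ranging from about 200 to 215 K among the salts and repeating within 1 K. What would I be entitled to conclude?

Let's put rough numbers on thermal lag first. A 15 mg sample has a heat capacity of about 0.025 J/K, so 10 K/min requires about 4 mW. Across a thermal resistance of roughly 100–300 K/W, that gives around 1 K of lag, partly absorbed by calibration. This is small beside a 15 K spread and should be similar among the salts. Heptane and carbon tetrachloride also bracket the range we care about.

Slow relaxation deserves more thought, because an enthalpy overshoot just above a glass transition can look like a small endotherm. We scan 1 K every 6 seconds, while structural relaxation takes roughly 100 seconds at the glass transition and typically speeds up tenfold every few kelvin above it. An onset very close to the glass transition could therefore shift by a few kelvin with rate. But vitrification gives only a heat capacity step on cooling, so it cannot explain our matching exothermic peak. That peak shows the transformation happens in both directions within the scan time.

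Could we be crystallising and melting a small fraction instead? In such viscous salts we would usually expect substantial supercooling, cold crystallisation on reheating or variation between cycles. A small, mirrored, repeatable feature argues against ordinary crystallisation, although heat flow alone cannot distinguish a liquid–liquid transition from alkyl-chain ordering into a mesophase.

We can conclude that each salt has a reproducible, reversible transition above its glass transition, consistent with a liquid–liquid transition, with an anion-dependent onset of about 200–215 K. That is a sound positive screen. We should quote the onsets as measured at 10 K/min and avoid ranking salts separated by only a kelvin or two. Slower scans would refine the equilibrium temperatures, and low-temperature X-ray scattering with polarised microscopy would confirm that both phases are liquid.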